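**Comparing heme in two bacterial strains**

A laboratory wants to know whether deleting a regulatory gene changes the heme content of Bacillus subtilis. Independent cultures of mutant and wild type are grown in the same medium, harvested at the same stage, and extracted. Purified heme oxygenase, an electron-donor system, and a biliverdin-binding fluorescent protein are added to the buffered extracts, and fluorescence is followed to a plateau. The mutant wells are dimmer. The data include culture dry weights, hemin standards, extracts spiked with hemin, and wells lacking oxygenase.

These data call for a standard calibration and a two-group comparison.

A detector that consumes heme needs special care when living cells carry it. Even uninduced cells may make enough oxygenase to shift their heme balance, and the shift can differ between genotypes enough to reverse a comparison. Such experiments require chemical measurements on sensor-free strains. Here, however, the oxygenase first meets the sample after extraction. The bacteria grew without the sensor, and consuming their heme in the well is simply how it is measured.

The analysis proceeds as follows.

1. Subtract from each reading the matching well without oxygenase. This accounts for background fluorescence and any biliverdin already in the extract.
2. Fit a calibration curve to the blank-corrected hemin standards. Dilute and repeat any sample above its working range.
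3. Calculate recovery as (heme found in spiked extract − heme found in unspiked extract) / heme added. Recovery should be close to one for both strains. If it is poor or unequal, dilute the extracts or calibrate by standard addition.
4. Convert the corrected signals to amounts of heme, allow for dilution, and divide by the dry weight extracted.
5. Average replicate wells to obtain one value for each independent culture.
6. Take natural logarithms and subtract the wild-type mean from the mutant mean. Calculate a Welch 95% confidence interval for that difference, then exponentiate the difference and its limits to obtain the mutant-to-wild-type ratio and its interval.

An interval wholly below one supports the conclusion that the deletion lowers extractable heme in this medium. Empty-vector strains and tests for promoter leakage would add nothing, because neither strain carries a sensor construct.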